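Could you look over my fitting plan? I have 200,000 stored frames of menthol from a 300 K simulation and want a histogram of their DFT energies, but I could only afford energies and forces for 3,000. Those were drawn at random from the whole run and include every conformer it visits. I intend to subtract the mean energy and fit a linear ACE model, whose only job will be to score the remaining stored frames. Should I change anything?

Set aside a test set from your labeled frames, then go ahead with the mean-centered fit. Hold out blocks of time spread through the run, so that nearly identical neighbors do not flatter the error.

The energy reference becomes a concern when a body-ordered linear model has to leave its training data, as in a driven torsion, a long bond stretch or hotter dynamics. Centering makes separated atoms look as stable as the molecule, and an unseen barrier can then come out as a dip. For those jobs, you would fix the one-body terms to isolated-atom energies. Your model will only score frames from the same pool that supplied its training set. That is interpolation, where centering is reasonable and may even be slightly more accurate.

Subtract the training mean, fit energies and forces together, and choose the regularization on a separate validation split. Confirm that the test error for each conformer is small compared with your histogram's bin width. Then predict the remaining frames, add the mean back, and plot the distribution.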